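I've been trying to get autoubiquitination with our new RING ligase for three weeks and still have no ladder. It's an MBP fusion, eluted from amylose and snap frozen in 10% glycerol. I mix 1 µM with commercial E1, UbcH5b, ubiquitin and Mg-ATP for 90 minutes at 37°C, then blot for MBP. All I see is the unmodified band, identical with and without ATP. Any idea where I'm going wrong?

My first move would be to blot the same reactions for ubiquitin. An MBP blot can miss a small modified fraction, and an active RING may build free chains while barely modifying itself. Use a gradient gel, transfer the very top as well, and compare against reactions lacking ATP or E3. Include a known active ligase, such as MDM2 or RNF4, because nothing yet shows that your reagents work.

If that control fails, check E2 charging. Mix 100 nM E1, 2 µM UbcH5b, 50 µM ubiquitin, 2 mM fresh, neutralised ATP and 5 mM MgCl2 in 50 mM Tris pH 7.5 with 50 mM NaCl. After ten minutes at 37°C, run unboiled samples with and without DTT. You should see a DTT-sensitive band about 8 kDa above the E2. If it's missing, replace the E1 first, since it tolerates repeated thawing poorly.

If only your ligase fails, I'd suspect its zinc sites. Standard amylose column buffer often contains 1 mM EDTA, which can strip a RING while MBP keeps it soluble. Adding zinc back doesn't reliably rescue it, so express again at 16 to 18°C with 100 µM zinc chloride, and purify without EDTA in 0.5 mM TCEP. Run gel filtration, discard the void peak, and test some before freezing. Try 1, 5 and 10 µM ligase at 30°C, since many RINGs must dimerise and some are unstable at 37°C.

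A well-behaved but inactive protein may need another E2 or be autoinhibited. Try a small panel including UBE2E1, UBE2W and Ubc13/Mms2, and test the RING with its flanking helices if you currently use the full-length protein. A GST fusion can also help by promoting dimerisation.

Your fallback is a lysine discharge assay, which needs no acceptor site on the ligase. Charge UbcH5b, stop with apyrase rather than EDTA, add 20 to 50 mM lysine, and follow thioester loss over 30 minutes on a nonreducing gel. Faster discharge with your protein than with MBP alone demonstrates RING activity.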